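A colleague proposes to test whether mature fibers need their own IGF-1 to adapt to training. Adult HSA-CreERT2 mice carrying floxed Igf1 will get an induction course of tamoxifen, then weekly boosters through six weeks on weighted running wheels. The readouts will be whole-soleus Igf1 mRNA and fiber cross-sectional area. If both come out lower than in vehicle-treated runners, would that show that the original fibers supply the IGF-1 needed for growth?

That result would leave the source open, because the boosters overlap with a period when satellite cells may be joining fibers.

The warning comes from adult plantaris overloaded by synergist ablation. With HSA-CreERT2, mRNA from floxed myomaker, which depends on the satellite lineage, drops if tamoxifen continues after surgery and holds up if it stops beforehand. The later doses probably delete the gene in satellite-derived nuclei, though the schedules also differ in total dose and time from last dose to harvest. Labs have had mixed results, and for Igf1 in a runner's soleus this is a risk to test in your own animals.

I would revise the plan as follows.

1. Add a group given 0.075 mg/g tamoxifen intraperitoneally on five consecutive days, with none once running starts. Consider a two-week gap before providing wheels.
2. Run it beside a vehicle group and a group whose dosing extends into training, with the same total tamoxifen. Compare Igf1 mRNA in trained soleus to see whether scheduling matters.
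3. Use PCR to confirm the deleted allele in fibers from untrained mice.
4. Run that PCR on sorted, unfused myogenic cells, including differentiating ones. The window after surgery is days 3–7, so start there and add later samples for running. Deletion in these cells only with boosters means that boosters cost you fiber specificity. Deletion confined to fibers suggests that progenitors escape, though their nuclei could still recombine after fusion.
5. Measure how much Igf1 expression returns to fibers during training. If deletion is weak or new nuclei restore much of the message, normal growth would not show that fiber IGF-1 is dispensable.

Pilot the course that ends before training, and adopt it if it deletes well in fibers and spares unfused cells.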